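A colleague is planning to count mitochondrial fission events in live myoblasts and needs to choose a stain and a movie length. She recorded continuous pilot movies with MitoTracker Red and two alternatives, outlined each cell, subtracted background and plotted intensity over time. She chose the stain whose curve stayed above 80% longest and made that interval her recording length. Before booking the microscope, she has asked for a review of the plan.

Choose the stain and duration again, using intensity measured within mitochondria in each pilot frame. Illumination can drive dye from mitochondria into the endoplasmic reticulum (ER), sustaining or even raising cellular brightness. Her curves could therefore favor the wrong stain and extend recording into frames where ER tubules obscure fission.

She should recompute an automatic threshold per frame on a lightly smoothed copy, accepting only masks that capture faint mitochondria without ER. On the original data, she should subtract background from the masked mean, normalize to the opening frame and overlay her existing curve.

Two other readouts deserve their own plots. One is cytoplasmic intensity outside a slightly widened mask relative to mitochondrial intensity, both background-corrected. The other is mitochondrial width at half maximum, which matters because light damage can itself alter fission.

A sensible recording ends before the earliest of 20% mitochondrial signal loss, a sustained rise in that ratio, or 25% widening. She should prefer the stain with the longest such window. This stopping rule is a judgment, so she should test its sensitivity to the threshold.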